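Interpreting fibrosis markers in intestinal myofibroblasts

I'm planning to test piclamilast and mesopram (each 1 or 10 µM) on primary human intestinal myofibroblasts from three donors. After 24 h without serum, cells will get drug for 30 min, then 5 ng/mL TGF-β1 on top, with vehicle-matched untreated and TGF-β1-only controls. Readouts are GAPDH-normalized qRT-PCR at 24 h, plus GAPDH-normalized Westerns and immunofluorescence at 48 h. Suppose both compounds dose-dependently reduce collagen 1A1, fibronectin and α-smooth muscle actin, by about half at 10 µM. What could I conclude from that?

TGF-β1 drives myofibroblasts to make collagen I, fibronectin and α-smooth muscle actin, and your untreated and TGF-β1-only controls will show the size of that induction. Piclamilast and mesopram both inhibit phosphodiesterase-4 (PDE4), raising cAMP, which generally opposes this programme. Similar effects from two chemically different inhibitors therefore fit a shared action on that enzyme.

The main alternative to consider is that 10 µM drug simply harms the cells. However, having fewer cells would not by itself halve signals normalized to GAPDH, because GAPDH would fall with them. The transcripts are measured after only 24 h, and immunofluorescence will show both staining in individual cells and any substantial rounding or detachment. With intact monolayers and reasonably steady GAPDH, toxicity is an unlikely explanation. Matching the vehicle also accounts for the solvent.

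Provided the pattern holds across the three donors, you could conclude that both compounds dose-dependently attenuate the TGF-β1-driven fibrotic response of primary human intestinal myofibroblasts, roughly halving these markers at 10 µM at both the mRNA and protein levels. Because the drugs go on first, this shows that they limit induction, and reversal of established fibrosis remains a separate question. It is good evidence of antifibrotic activity in vitro, consistent with PDE4 inhibition.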